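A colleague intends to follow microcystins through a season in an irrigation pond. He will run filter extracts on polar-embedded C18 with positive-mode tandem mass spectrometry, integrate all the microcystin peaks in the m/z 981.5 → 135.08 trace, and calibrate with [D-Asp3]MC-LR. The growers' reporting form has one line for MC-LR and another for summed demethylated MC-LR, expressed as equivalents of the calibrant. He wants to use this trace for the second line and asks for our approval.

A hasty correction would make this result too low by removing signal that belongs in it. A reviewer might recall that dmAdda variants, which lack an Adda backbone methyl, overlap [D-Asp3]MC-LR on this column type and share its transition. When that single congener is requested, they inflate the answer in samples that contain them. One then checks extracts against a standard for 553.3, 361.2 and 585.3 under the peak.

The growers' form, however, asks for summed demethylated MC-LR. The dmAdda variants are members of that group, so counting them is correct. Whether the pond holds much of them or none, he does not need to resolve them from the calibrant's peak. Switching to 539.3 would leave them out of a total that should include them.

He should add the peak areas, apply the calibration and dilution factors, and keep his normal blank and recovery checks. The result should be labelled as a sum in [D-Asp3]MC-LR equivalents, just as the form specifies. The plan is approved as written.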